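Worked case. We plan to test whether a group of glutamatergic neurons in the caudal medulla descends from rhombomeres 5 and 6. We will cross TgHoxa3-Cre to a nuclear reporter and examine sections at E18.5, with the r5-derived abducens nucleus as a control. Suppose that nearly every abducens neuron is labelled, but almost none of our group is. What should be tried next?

The usual worry, a feeble Cre or a faulty reporter, can be set aside because the abducens neurons are labelled.

What remains is that success in one place is being used to certify a larger territory. A tool can work perfectly in one subset and never touch another, whose members then appear not to belong. Early after a mouse heart attack, cells lit by a fibroblast activation reporter are mostly genuine, yet most activated cells stay unlit, probably because the reporter is slow. Good positives do not validate the negatives.

The abducens supplies our good positives, but says nothing about r6. Turning now to other segments could mean discarding the true origin. Mapping shows where the weakness lies: TgHoxa3-Cre stops short of caudal r6, whereas MafB-Cre spans the segment.

The next step is therefore to cross MafB-Cre and Egr2-Cre, an r3 and r5 driver, separately to the same reporter. In matched E11.5 embryos of all three lines, fix the r5/r6 border from the Egr2-Cre stripe and measure how far beyond it the others reach. At E18.5, divide labelled, marker-positive neurons by all marker-positive neurons for each animal. Labelling with MafB-Cre alone suggests caudal r6, subject to a check for late Cre expression in these neurons. If MafB-Cre also leaves them blank despite verified coverage, look for another origin.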